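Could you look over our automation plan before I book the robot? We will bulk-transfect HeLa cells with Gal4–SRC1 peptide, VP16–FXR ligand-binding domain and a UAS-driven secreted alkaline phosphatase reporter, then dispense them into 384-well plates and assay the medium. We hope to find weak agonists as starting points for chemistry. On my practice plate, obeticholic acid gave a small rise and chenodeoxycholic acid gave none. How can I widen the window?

The usual first move is to raise the compound concentration or develop the substrate longer. Neither supplies RXR, the partner absent from your mix. FXR can need it to recruit coactivators even when Gal4 does the DNA binding, and weak agonists are especially easy to lose without it. I would proceed as follows.

1. Split the bulk transfection. Give one batch no RXR, and give the others RXRα plasmid at half, equal and double the FXR plasmid mass. Use RXRα without Gal4 or VP16 attached, and equalize DNA with empty vector.
2. Dose each batch a day later with solvent or either bile acid, and sample the medium the following day.
3. Divide treated activity by that batch's solvent activity, noting any change in background.
4. Screen with the least RXR that reliably reveals chenodeoxycholic acid. Optimizing on obeticholic acid alone could leave you blind to weak hits.
5. Counterscreen with empty VP16, keeping RXR in, and retest hits against a second coactivator.

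I am extrapolating from limited luciferase evidence, so finish this pilot before booking the robot.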